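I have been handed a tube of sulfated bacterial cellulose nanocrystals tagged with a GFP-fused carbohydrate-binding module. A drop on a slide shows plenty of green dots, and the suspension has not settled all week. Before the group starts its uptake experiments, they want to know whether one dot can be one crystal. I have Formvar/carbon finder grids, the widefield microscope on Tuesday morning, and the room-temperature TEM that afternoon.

The usual route would be to photograph a wet grid, dry it, and revisit the dots by TEM, but drying moves and clumps even well-dispersed crystals. My map would describe an arrangement that no longer existed. Drying first would cost most of the GFP signal, and doing TEM first would damage the sample.

So I need the crystals held still before either picture. About 1% gelatin should do that while leaving them bright, separate and visible in TEM.

I will mix 50 µL of crystals at 0.002 mg/mL with an equal mass of 2% gelatin, warm this at 45 °C for 15 minutes, and cool it to room temperature. Then I will leave 5 µL on a grid for 2 minutes, blot, and photograph it promptly, noting landmarks. Once dry, it goes into the TEM unwashed and unstained, since rewetting could shift things.

How much movement remains is not well established, so I will check that each dot's neighbors form the same pattern in both images before counting its crystals. I also need a gelatin-only blank.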